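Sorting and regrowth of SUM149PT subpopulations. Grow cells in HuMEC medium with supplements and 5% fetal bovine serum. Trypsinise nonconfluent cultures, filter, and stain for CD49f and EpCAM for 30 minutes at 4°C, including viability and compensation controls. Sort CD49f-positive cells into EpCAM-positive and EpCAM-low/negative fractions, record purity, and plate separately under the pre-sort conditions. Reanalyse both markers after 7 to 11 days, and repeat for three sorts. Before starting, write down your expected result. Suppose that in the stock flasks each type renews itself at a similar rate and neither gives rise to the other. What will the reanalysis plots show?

I'll follow the cells from flask to final plot. At harvest, incomplete detachment could leave one type behind, and harsh trypsinisation could weaken EpCAM staining enough to put positive cells in the low gate. Those cells would later recover their staining and mimic conversion, and a purity check would miss them. But that requires enough antigen loss to merge the populations, which should be evident on the sort plot and is unlikely with brief, complete detachment and well-separated gates.

At the sorter, a few cells will land in the wrong tube. Could they take over? Going from 2% to 20% needs roughly a twelvefold advantage in survival and growth. With similar renewal rates, and no reason to expect such unequal recovery, I expect contaminants to stay near their starting share.

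Back in culture, I wonder whether serum could push cells from one state to the other. However, they already experienced the same 5% serum in the stock flasks, where by assumption neither converts. Replating introduces no new medium stimulus. Separation does remove the other cell type, but I have no particular reason to think that either depends on its neighbour to keep its identity. By 7 to 11 days, the original antibody will have been diluted or degraded, so fresh staining will report the current phenotype.

My written prediction is that each fraction stays as sorted in all three experiments. The EpCAM-positive culture will show one dominant CD49f-positive, EpCAM-positive cloud, and the other will remain CD49f-positive and EpCAM-low or negative. Each may broaden slightly beyond its sort gate and contain a minority close to the recorded impurity, so a 98% pure sort should still look roughly that pure. Neither will rebuild the parental mixture.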